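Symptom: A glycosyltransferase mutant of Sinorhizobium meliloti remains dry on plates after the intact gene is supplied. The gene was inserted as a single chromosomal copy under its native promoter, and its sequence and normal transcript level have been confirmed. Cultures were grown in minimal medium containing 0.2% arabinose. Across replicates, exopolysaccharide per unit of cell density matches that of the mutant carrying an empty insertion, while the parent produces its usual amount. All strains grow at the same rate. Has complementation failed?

Diagnosis: Yes, take the result at face value. A correct glycosyltransferase gene can appear to fail when it is strongly induced from a multicopy plasmid such as pBAD18, because too much enzyme can depress polysaccharide production. That arrangement calls for scoring uninduced cultures and inducing the construct in the wild type. This strain, however, has one copy expressed normally from its own promoter. The arabinose is simply a nutrient, and an inducer series would have nothing to adjust.

Action: Finish the ordinary comparison.

1. Use density-normalized yields from cultures collected at the same growth phase.
2. Report percent rescue as 100 × (C − M)/(W − M). C is the mutant with the added gene, and M and W are the mutant and parent with empty insertions. A value near zero means that this gene alone does not repair the defect.
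3. Check whether the original mutation disrupts expression of downstream genes. If it does, supply those as well.
4. If the neighbors are unaffected, look for a second mutation by sequencing, or rebuild the mutant in a fresh parent.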